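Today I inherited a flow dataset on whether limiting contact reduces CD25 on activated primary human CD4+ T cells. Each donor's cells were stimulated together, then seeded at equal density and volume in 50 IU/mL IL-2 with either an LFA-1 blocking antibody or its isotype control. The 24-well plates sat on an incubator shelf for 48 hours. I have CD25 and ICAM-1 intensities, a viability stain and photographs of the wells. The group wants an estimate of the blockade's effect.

The essential step is to compare each blocked sample directly with the same donor's isotype control. I will gate live single cells, take median CD25 intensity, and calculate log2(blocked / isotype). Then I will average across donors, give a confidence interval, and repeat for ICAM-1.

Does the way we limited contact call for another baseline? It would if the cells had been rocked or shaken for days. That handling can lower both markers on activated CD4+ cells even in IL-2, entangling lost contact with motion and a changed activation state. Labs disagree about that effect, so anyone agitating cultures should check it against untreated stationary cells.

These plates stayed on a shelf, however. Neither arm was agitated, and both had the same well format, so there is no motion effect to account for. The isotype wells are the right reference.

I will make the routine checks that the antibody reduced clusters in the photographs and left viability intact. Then I can report the paired result as the effect of LFA-1 blockade.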